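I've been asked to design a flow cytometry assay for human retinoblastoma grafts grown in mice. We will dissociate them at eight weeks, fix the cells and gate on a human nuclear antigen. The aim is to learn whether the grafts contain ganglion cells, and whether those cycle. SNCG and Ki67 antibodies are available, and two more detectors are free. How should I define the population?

A simple positive gate would export a definition from normal retina to a very different mixture of cells. Anything new that meets the definition gets counted without warning. I remember that primers supposedly confined to one diatom genus pick up another in Arctic water, padding the species list.

My likely extra species is the dividing cone precursor. In RB1-null organoids it stains for SNCG, making ganglion cells look expanded and proliferative when sequencing says their fraction is down. For grafts that's only a suspicion, but I could end up reporting ordinary tumor cells as cycling neurons.

So a cone marker goes in the same tube. A separate aliquot wouldn't link the signals cell by cell, and another ganglion marker might be shared too. I'll compare RXRγ and CRX for labeling tumor while sparing normal ganglion cells. Among human singlets, I'll divide double-positive events by all SNCG-positive events to measure contamination, then score Ki67 in the SNCG-positive, cone-negative gate, calling those cells candidates until single-cell profiles agree.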